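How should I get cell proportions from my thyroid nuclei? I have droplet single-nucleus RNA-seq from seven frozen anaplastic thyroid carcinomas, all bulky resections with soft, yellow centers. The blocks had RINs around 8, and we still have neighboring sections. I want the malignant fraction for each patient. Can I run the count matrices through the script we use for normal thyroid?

Best answer: Change its mitochondrial cutoff first. Tissue dying inside the patient can yield mitochondria-rich nuclear profiles, so the customary 5% could discard most of a sample, including much of its malignant population.

Calculate 100 × mitochondrial UMIs / total UMIs and cut at about 50%, a provisional ceiling with little validation. Cluster, then subcluster any high-mitochondrial group, checking lineage, proliferation and inferred copy number. Stain your neighboring sections for cleaved caspase-3 to test whether death preceded isolation. Keep supported populations, remove low-complexity clusters lacking a lineage, and report fractions with and without the high-mitochondrial nuclei.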